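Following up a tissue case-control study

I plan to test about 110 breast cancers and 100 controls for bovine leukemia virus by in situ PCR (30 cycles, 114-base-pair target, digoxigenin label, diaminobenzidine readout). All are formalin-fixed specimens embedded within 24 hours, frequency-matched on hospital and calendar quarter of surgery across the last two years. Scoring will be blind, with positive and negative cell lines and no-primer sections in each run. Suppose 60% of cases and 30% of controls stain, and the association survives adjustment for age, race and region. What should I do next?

Block age matters in PCR on fixed tissue because DNA deteriorates during storage, which could distort detection if one group's specimens were much older. Here, all blocks are at most about two years old, and matching on hospital and quarter gives both groups nearly the same storage history. Prompt embedding and a short, 114-base-pair target further limit the effect of damage. Storage is therefore no credible explanation for 60% versus 30%, a crude odds ratio of 3.5 with a 95% interval of roughly 2 to 6.

Your next step is to confirm the finding by an independent method. Have a separate laboratory test coded positive and negative specimens from both groups by quantitative PCR for a second viral region, using equal amounts of amplifiable DNA from microdissected epithelium, and sequence the products to establish their identity. If that agrees, replicate the association in a new population, ideally with specimens collected before diagnosis, to learn whether the virus precedes the cancer.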